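Dear colleague,

It's easy to blame the guide sequence when Cas13, an RNA-cutting enzyme, barely touches a cytoplasmic message. Yet guides transcribed from the usual U6 promoter mostly never leave the nucleus, and the same sequences work better from a cassette that gets them exported. A tool separated from its target can be mistaken for a bad tool. That brings me to your project.

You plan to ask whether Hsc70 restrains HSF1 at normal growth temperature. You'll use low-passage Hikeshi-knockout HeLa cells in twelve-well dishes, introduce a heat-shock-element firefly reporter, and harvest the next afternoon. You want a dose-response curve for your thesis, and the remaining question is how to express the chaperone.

Think of Hsc70 as the guide, facing the nuclear envelope from the other side. HSF1 is mostly within, and without Hikeshi to ferry it, Hsc70 stays mostly outside, even when overexpressed. You would miss its repression. Worse, and this you couldn't guess from Cas13, untargeted Hsc70 sends the signal upward. Luciferase is one of its cytoplasmic clients and may simply survive longer.

Please build your GFP–Hsc70 with a classical nuclear localisation signal, which needs no Hikeshi. Make untargeted and export-tagged partners, and look at where each ends up. Run all three curves, dividing every point by the signal from the same luciferase expressed constitutively at that dose. Trust a falling curve once qPCR shows HSPA1A and HSPH1 falling with it.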